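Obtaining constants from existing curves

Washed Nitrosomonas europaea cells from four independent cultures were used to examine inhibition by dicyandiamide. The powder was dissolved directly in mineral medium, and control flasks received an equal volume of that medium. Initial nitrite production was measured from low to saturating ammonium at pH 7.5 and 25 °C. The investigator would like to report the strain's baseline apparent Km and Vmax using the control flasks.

These controls can be used as they stand. Reuse becomes doubtful when a screen introduces a solvent such as DMSO, which at 0.1% can cut both parameters by about a tenth to a third without slowing growth. Nitrosospira multiformis seems more affected than N. europaea, although reports are mixed and anyone using DMSO should check against solvent-free curves. Here the compound was dissolved in medium and the controls received only medium, so they already provide the solvent-free reference.

Fit v = Vmax × S/(Km + S) by nonlinear regression to each culture's control rates, and inspect the residuals. Summarize the four estimates of each parameter by their mean and 95% confidence interval, mean ± 3.18 × SD/√4. The culture is the unit of replication.

State which substrate form Km describes. To convert total ammonium to free ammonia, multiply by 1/(1 + 10^(pKa − pH)). With a pKa of 9.25 and pH 7.5, this factor is about 0.017. Report the results as whole-cell apparent constants with the assay conditions. No correction or additional experiment is needed.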